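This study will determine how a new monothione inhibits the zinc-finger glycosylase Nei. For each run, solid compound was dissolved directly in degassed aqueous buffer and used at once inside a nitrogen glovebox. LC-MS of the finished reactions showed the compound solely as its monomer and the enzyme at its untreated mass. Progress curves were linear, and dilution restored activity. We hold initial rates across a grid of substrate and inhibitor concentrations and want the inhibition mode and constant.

The standard analysis fits reversible inhibition models, and its weakness is that an irreversible oxidant can fit them too. With thiones, this arises when a stock, typically one stored in DMSO, forms a disulfide that attacks the zinc-bound cysteines. Here the compound was freshly dissolved without DMSO or air and was still entirely monomeric afterwards. There was no disulfide to react, as the unchanged protein and recovered activity also indicate. We will therefore use the standard analysis.

All rates will be fitted together to v = Vmax[S] / (Km(1 + [I]/Kic) + [S](1 + [I]/Kiu)), where [S] and [I] are the substrate and inhibitor concentrations. Kic describes binding to free enzyme, and Kiu describes binding to the enzyme–substrate complex.

We will compare this mixed model with its competitive, uncompetitive and pure non-competitive forms, inspect the residuals, and retain the simplest adequate form. The constants will be reported with 95% confidence intervals and attributed to the thione itself. No additional redox experiments are planned.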